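A drug researcher would expect a good inhibitor to change the temperature at which its target unfolds in cells. GSK′872 defies that expectation. It binds and inhibits purified RIPK3 kinase, but leaves the cellular melting curve apparently unmoved, and nobody knows why.

Likewise, an actin-like protein from a brine-dwelling microbe forms polymers that a centrifuge collects but a light-scattering instrument misses, probably because they must gather into bundles to show. Each assay watches a consequence that need not accompany the event of interest.

Exercise.

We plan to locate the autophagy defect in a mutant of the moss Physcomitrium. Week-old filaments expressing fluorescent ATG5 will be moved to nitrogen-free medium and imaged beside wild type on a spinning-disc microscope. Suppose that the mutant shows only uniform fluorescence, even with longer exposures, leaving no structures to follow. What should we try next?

Solution. The method sees molecules at their destination only when many share one spot. Thinly distributed molecules blend with the free pool, and longer exposures brighten both. Membrane association is the counterpart of drug binding or polymer formation, while the punctum is the optional consequence. Concluding that ATG5 never arrives might therefore blame too early a step.

Arabidopsis autophagy proteins can appear soluble while remaining membrane-associated, which is reason to check moss.

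Homogenize identically treated mutant and wild type in cold, detergent-free sucrose buffer. Clear twice at 1,600 × g for 15 minutes, then pellet at 137,000 × g for 20 minutes. Blot total, soluble and pellet samples for early proteins and fraction markers. Resolve lipidated ATG8 separately on a urea gel. If early proteins leave the pellet at unchanged totals, suspect recruitment or retention. If they stay and lipidation falls, the block probably follows association. If both persist, suspect an assembly defect that spares lipidation.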